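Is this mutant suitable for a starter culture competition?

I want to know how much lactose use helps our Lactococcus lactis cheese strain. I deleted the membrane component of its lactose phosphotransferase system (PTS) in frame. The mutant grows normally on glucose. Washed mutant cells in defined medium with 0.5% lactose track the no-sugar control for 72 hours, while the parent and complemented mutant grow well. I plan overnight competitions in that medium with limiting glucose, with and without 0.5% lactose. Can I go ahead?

Best answer: Yes, use the mutant you have. A transporter deletion misleads when another PTS imports the same sugar and feeds the intact enzymes. The mutant then keeps using the sugar, which hides the pathway's value, and a pathway-specific enzyme becomes the better target.

Your washed cells, however, gained nothing from lactose over 72 hours, in the medium and at the concentration you will use. That excludes a meaningful bypass. Run both competitions and divide each final mutant-to-parent ratio by its starting ratio. Expect a value near one without lactose.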